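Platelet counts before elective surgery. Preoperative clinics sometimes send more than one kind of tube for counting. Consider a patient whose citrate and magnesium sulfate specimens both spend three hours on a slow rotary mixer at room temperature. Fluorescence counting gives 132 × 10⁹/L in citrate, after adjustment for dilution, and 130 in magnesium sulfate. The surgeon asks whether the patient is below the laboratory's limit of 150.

The agreement is misleading, because rotation clumps platelets in both additives. Citrate loses about 30% in three hours, twice its resting loss and more than the conventional 10–20%. Magnesium sulfate, although stable upright, loses a comparable fraction. EDTA is almost unaffected.

Divide the measured count by one minus the expected loss. Here, 132 / 0.70 gives roughly 190, a probably normal count. Report the measurement with this estimate labeled approximate, since individual losses vary widely. Confirm before surgery with fresh blood counted promptly, using EDTA unless the patient's platelets clump in it.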